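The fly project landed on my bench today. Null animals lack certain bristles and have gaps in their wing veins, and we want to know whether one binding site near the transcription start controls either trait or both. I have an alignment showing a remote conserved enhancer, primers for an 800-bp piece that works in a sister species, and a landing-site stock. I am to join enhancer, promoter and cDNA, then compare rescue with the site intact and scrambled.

Those primers are my first concern. The alignment shows what is conserved, but neighbouring DNA may contribute binding sites or useful spacing. If 800 bp only just does the job, scrambling the promoter site could wipe out both traits, even though a fuller enhancer would sustain one. Success in another species does not exclude that.

I will order a second primer pair spanning several kilobases around the enhancer and integrate both unmutated constructs at the same landing site. In the null background, I will record the fraction of flies with normal bristles and, separately, the fraction with complete veins. The fragment nearest wild type on both counts becomes the backbone for scrambling.

Losing both traits would send me to a longer fragment before I drew conclusions. Any trait that returns does not strictly need the site.

I am extrapolating from a single plant locus, and length may turn out to matter little here. Building both versions lets me check. Editing the chromosomal site would then show whether the native gene shares the requirement.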